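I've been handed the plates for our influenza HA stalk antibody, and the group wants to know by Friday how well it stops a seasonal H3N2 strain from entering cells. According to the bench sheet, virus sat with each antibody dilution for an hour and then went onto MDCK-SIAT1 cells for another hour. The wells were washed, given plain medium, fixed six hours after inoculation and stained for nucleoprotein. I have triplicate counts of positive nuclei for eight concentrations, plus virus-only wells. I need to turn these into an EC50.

Fixation at six hours makes this essentially a single round of infection. Each positive nucleus belongs to a cell infected by the inoculum, since progeny have had too little time to produce staining in the neighbors.

That settles my one worry, which was the plain medium. If these plates had run overnight and been scored for multicellular foci, each count would have required both entry and spread. A stalk antibody can owe most of its potency in that format to being present in the overlay, and washing it off can make it look around ten times weaker. Here, spread contributes nothing to the count. The group asked about entry, and the antibody was there when the virus was entering.

So I'll analyze the plates as they are. For each well I'll calculate 100 × (1 − positive nuclei / mean positive nuclei in virus-only wells), fit that against log concentration, and read off the EC50. I'll label it as entry inhibition, with a one-hour preincubation and a six-hour single-cell readout. Nothing needs repeating.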